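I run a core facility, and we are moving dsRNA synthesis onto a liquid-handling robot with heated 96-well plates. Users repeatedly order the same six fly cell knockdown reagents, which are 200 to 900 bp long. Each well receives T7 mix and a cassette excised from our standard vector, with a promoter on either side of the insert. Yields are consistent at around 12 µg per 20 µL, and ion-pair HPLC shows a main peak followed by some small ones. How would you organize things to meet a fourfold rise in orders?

I would change the six templates before adding plates. Your cassettes send polymerases toward each other along one insert, which probably causes interference in every well. Consistent yields can hide this, because all the wells share the handicap. Giving each strand its own target copy, with the promoters facing away from each other, can raise output about three- to sevenfold.

First, make a central module containing a leftward T7 promoter, roughly 225 bp of spacer and a rightward T7 promoter. A longer spacer is unlikely to help. Put one target copy on each side, both with sense on the top strand. An inverted copy would leave you making the same strand twice.

Second, add three tandem terminators, such as T7, rrnB T1 and T7, beyond each copy, oriented to stop the outgoing polymerase. Build the halves separately if your supplier rejects repeats, and confirm both in the final clone.

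Third, cut once in the backbone. Cutting at the outer target ends would retain the layout's yield advantage, but run-off transcripts give more apparent multimers, which may explain your late peaks.

Fourth, program 250 fmol of template per 20 µL well and two hours at 37°C. Add a DNase and RNase T1 digestion before cleanup. The terminators leave variable single-stranded tails, and their purity benefit depends on removing these.

Fifth, quantify the cleaned product as A260 × 46.5 × dilution factor × volume (mL), which gives micrograms. Use non-denaturing HPLC to estimate the full-length fraction, since long targets can give shorter duplexes with either layout. Divide each order by the full-length yield per well to assign wells.

Support for this design comes from a narrow range of conditions, and longer incubations might reduce its lead. Put old and new templates on one pilot plate at equal molarity before converting all six.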